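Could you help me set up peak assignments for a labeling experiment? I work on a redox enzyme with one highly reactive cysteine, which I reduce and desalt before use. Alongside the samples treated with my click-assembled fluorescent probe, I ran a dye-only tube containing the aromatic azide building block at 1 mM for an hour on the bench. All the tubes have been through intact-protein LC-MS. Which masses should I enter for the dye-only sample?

Spectra like these come from electrospraying whole protein and deconvoluting its charge states over a chosen mass range, so anything outside that range goes unreported. Entering only the parent mass would be too narrow here. A reactive thiol can attack a millimolar aromatic azide within an hour, without copper or alkyne, expelling nitrogen.

1. Enter three species relative to reduced protein: unmodified at 0 Da, a sulfenamide at the azide's average mass minus 28.01 Da, and sulfur loss at −32.06 Da. Do not expect addition of the whole azide.
2. Extend the range below the parent, and keep sulfur loss distinct from dehydroalanine at −34.08 Da.
3. Run vehicle-only and thiol-blocked samples. Both should lack the new peaks.
4. Reacquire with gentler source settings. If the lighter peak shrinks while the adduct grows, fragmentation is probably hiding some modification.
5. Use the corresponding amine as your dye control, since the finished triazole has no azide.

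This behavior rests on one unusually reactive cysteine and one azide, so measure its extent with a time course.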